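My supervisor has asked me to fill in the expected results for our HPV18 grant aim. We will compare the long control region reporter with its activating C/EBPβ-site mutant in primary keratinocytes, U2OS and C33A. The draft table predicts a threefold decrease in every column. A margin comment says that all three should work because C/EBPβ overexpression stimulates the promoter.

The C33A column catches my eye. Those cells largely lack BRM and BRG1, so C/EBPβ may be missing its SWI/SNF help, though that link is unproven. I'll predict little or no change there, up to fourfold lower activity in keratinocytes, and anything from slight to fourfold in U2OS. The overexpression argument doesn't persuade me, because that stimulation needn't pass through our site.

With slim evidence and mixed results elsewhere, these entries stay provisional. Before committing, I'll run wild type against a known activating-site mutant in each host, with HeLa as my responsive reference.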